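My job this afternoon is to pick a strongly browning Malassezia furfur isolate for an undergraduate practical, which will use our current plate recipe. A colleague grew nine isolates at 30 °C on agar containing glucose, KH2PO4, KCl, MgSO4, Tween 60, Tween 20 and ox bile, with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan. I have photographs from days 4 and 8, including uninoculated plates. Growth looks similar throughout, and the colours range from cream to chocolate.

A hasty pick from the darkest photographs could mistake saturated colour for a tie, or count the bile's tint as pigment. The dose series and blank plates let me avoid both errors.

Could the medium itself be hiding good producers? That is the worry with plain Tween 80 agar at these tryptophan levels, where a capable strain can stay pale because browning depends on carbon and inorganic sulfur as well as nitrogen. But this recipe supplies glucose and magnesium sulfate, with no peptone or ammonium competing with tryptophan. It is already a suitable screening base, and it is the one the students will use. I have no reason to pour anything else.

So I'll read the photographs as they stand. I'll check the background on the uninoculated plates, then score each isolate's colonies and surrounding agar against its own tryptophan-free plate. I'll rank at a dose and day where the darkest isolates can still be told apart. The top isolate with a clear dose response goes to the practical.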